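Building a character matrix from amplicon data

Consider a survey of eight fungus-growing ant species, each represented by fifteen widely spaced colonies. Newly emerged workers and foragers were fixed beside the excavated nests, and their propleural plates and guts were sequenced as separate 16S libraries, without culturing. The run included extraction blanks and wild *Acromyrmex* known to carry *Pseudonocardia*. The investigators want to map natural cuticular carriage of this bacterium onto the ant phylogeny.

These detections can be scored directly. Positive records overstate natural cuticular carriage when ants have had time to acquire bacteria in captivity, or when whole-body extracts include nearly identical gut *Pseudonocardia*. Here the workers were fixed at the nest and the tissues were separated, so a plate library represents the wild cuticle. The usual procedure applies.

First, confirm from the sample sheet each library's collection history, tissue, detection method and colony. Treat colonies as the replicates, and examine both age classes, because bacterial abundance changes as workers mature.

Second, set up three characters: *Pseudonocardia* on the cuticle, *Pseudonocardia* in the gut, and Actinobacteria of any kind on the cuticle. Take identifications from the reads, since neither glands nor white blooms reveal the genus.

Third, weigh faint signals against the blanks and the *Acromyrmex* reference. A true symbiont need not dominate its library. Actinobacteria ordinarily account for less than 25% of reads from wild ants.

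Fourth, assign presence to species whose plates are consistently positive and absence to those whose plates are negative throughout. Flag any sporadic carriers.

Fifth, state the strength of each absence. If detection is reliable and none of n independent colonies is positive, the 95% upper bound on prevalence is 1 − 0.05^(1/n). For fifteen colonies, this is about 18%. The statement applies to the sampled population and to the plates, as some ants bear growth elsewhere on the body.

Finally, map the characters onto the tree. Run the analysis with and without rarefaction, and with the flagged species coded first as present and then as absent. Where records disagree, check whether stricter evidence criteria resolve the disagreement.

No comparison before and after rearing is needed, because none of these ants was reared. The investigators can report the matrix as a record of natural carriage.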